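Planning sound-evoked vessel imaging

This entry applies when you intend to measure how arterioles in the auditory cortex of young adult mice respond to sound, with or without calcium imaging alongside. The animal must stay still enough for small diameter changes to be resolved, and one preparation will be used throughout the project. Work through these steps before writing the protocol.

1. Image awake to study normal coupling, because drugs alter the response.
2. Otherwise, start with about 1% isoflurane, which gives dilation, albeit enlarged and delayed.
3. Measure diameter directly. Chlorprothixene (50 μL, 0.33 mg/mL, intraperitoneally, 30 minutes before) severely reduces dilation despite normal-looking wide-field calcium. Evidence so far is limited to example recordings.
4. Compare resting diameter and dilation in the same arterioles awake and under each drug on separate days, because outcomes depend on the lab.
5. Commit to a regimen only once your vessels dilate under it.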